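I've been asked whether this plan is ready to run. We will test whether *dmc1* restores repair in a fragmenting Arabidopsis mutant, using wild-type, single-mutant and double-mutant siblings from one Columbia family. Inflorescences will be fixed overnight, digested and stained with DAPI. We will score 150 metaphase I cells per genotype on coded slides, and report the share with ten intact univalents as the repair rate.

The obvious worry is that the scorer will see what we hope for, but coding the slides covers that.

What bothers me more is that we record how something looks and report what state it's in. If the look can be achieved without the state, every such case is booked as a success. Drug testers do this when they call motionless liver flukes dead, although a viability stain can show that many are only paralysed.

For us, a tidy univalent is the stillness, and repaired DNA is the death that hasn't been confirmed. Our rate could come out far too high, and we'd propose that DMC1 blocks a repair route on false grounds.

So the plan isn't ready. Univalents can look intact in meiosis I and fall into pieces when sister chromatids separate, probably because cohesion was holding them together. I'll make anaphase II to early telophase II the deciding stage, with at least 50 cells per genotype from several plants, and keep metaphase II out of that count. I'll record fragment numbers so that partial repair can show. We can claim restoration if breaks are shown to form and late fragmentation stays near *dmc1* levels. I'll also count seeds per silique, which should then approach the low *dmc1* figure.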